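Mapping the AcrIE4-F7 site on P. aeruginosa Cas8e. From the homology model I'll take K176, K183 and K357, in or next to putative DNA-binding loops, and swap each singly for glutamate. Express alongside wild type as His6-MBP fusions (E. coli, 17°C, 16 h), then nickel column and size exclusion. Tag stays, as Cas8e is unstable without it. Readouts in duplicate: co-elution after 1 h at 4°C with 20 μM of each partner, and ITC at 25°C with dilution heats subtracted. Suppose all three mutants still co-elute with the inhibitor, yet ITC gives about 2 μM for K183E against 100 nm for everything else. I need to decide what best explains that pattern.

I first want to know whether the two readouts actually disagree. With 20 μM of each partner and one-to-one binding, I calculate about 93% complex at a Kd of 100 nM and 73% at 2 μM. Column dilution will lower the latter, and affinity may shift between 4°C and 25°C, but substantial co-elution remains reasonable, perhaps with some trailing. I don't need a special temperature effect to explain it.

What else differs between K183E and wild type? Cas8e needs MBP to stay stable, so the shared tag could conceal unequal folding. An inactive fraction in the cell, however, would mainly lower the fitted stoichiometry, and a twentyfold error in active syringe concentration would be conspicuous. Reversible unfolding could weaken binding, but would need to leave roughly 95% of the mutant in a nonbinding state. That seems unlikely for a probable surface-loop substitution in a protein that passes through size exclusion, particularly if its elution position and stoichiometry match wild type.

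I also wonder about the two-unit change in net charge, which wouldn't cancel against wild type and might weaken general electrostatic attraction. But K176E and K357E carry the same change, with the same tag and preparation, and both retain 100 nM affinity. The effect therefore depends on position.

My best explanation is that K183 lies at or immediately beside the AcrIE4-F7 interface, probably making an electrostatic contact, while K176 and K357 individually contribute little. K183E weakens binding about twentyfold, or 1.8 kcal/mol, a figure that includes any repulsion introduced by glutamate. The remaining contacts still sustain a complex at 20 μM, so co-elution misses a real affinity loss that ITC resolves.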